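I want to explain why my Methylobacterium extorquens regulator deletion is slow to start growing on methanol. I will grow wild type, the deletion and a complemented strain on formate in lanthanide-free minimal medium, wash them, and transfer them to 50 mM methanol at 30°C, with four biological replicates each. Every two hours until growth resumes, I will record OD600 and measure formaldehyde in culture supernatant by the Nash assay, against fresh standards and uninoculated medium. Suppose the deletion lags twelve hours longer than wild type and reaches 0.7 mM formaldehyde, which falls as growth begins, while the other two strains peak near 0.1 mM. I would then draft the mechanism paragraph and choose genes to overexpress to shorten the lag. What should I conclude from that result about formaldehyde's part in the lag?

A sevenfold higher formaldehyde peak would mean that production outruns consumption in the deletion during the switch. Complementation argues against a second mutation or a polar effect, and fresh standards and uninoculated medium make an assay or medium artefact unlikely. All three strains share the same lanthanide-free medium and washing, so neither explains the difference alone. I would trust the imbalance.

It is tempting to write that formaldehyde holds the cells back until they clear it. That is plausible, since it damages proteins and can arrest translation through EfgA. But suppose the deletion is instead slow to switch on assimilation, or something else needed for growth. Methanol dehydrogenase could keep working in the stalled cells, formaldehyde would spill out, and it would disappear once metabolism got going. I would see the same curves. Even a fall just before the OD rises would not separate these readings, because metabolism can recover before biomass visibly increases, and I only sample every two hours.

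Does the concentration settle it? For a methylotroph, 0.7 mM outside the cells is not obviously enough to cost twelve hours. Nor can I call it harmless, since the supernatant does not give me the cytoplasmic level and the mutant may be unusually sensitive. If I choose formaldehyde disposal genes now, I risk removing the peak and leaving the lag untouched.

So the first thing to establish is whether there is any excess inside the cells at all. The medium could fill because they are overloaded, but also because they let formaldehyde escape too readily. In that case their internal pool could be normal, and they might lag because they keep losing carbon they need. Extra disposal enzymes could then be useless.

I would conclude only that the deletion releases more formaldehyde, and hold both the paragraph and the gene choice. I will repeat the transfer with enough biomass to pellet samples of all three strains throughout the lag, remove the medium thoroughly, and assay formaldehyde in the lysates, expressed per total cell volume. Colony counts at the same times will show whether the cells are dying.

An internal level above wild type with falling viability would support toxicity and justify trying removal genes. A normal internal level with steady viability would point me towards carbon loss or slow assimilation, and towards genes that help capture that carbon.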